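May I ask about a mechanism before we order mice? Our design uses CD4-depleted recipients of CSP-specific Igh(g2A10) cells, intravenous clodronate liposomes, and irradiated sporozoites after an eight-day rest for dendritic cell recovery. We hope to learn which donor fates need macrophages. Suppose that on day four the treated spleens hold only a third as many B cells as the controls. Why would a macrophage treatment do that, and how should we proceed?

The cause is unsettled. In this system, clodronate leaves markedly fewer splenic lymphocytes and B cells, along with much less IgM and IgG against the CSP repeat. Relative to the remaining B cells, donor plasmablasts are still reduced, whereas germinal centre and memory cells show no detectable change. Experience differs from lab to lab, so confirm the loss in your colony.

One possibility is that B cells, donors included, are lost whether or not they are primed. Raw counts would then exaggerate the priming defect. Another is that treated spleens fail to recruit cells after immunization, in which case adjusting for pool size could hide a real defect. You can choose an analysis without resolving the mechanism.

1. Count splenic lymphocytes and B cells with beads, ideally giving the controls empty liposomes.
2. If the loss appears, set up 3–4 unimmunized recipients per treatment on the same timetable. Transfer enough donor cells to count without expansion, and compare both their numbers and their frequencies among B cells.
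3. Present the lymphocyte and B cell totals apart from the donor results, so readers see the overall loss.
4. For each spleen, calculate 100 × subset count ÷ total B cell count. With your supposed pool at a third of control, a subset also at a third has kept pace, while one at a twelfth is down a further fourfold.
5. Give each subset as a percentage of all donor cells. Losing cells evenly leaves this profile alone, whereas a selective defect changes it.

A persisting plasmablast deficit may reflect a need for macrophages, although clodronate could act in other ways. Day four without CD4 help also tells you little about mature germinal centres or memory.

If unimmunized donor counts are untouched, base your conclusions on absolute numbers. If they fall while their frequencies hold, lead with the normalized values.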